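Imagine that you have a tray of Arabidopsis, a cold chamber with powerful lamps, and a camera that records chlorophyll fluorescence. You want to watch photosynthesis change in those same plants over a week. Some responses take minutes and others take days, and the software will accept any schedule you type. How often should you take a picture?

You probably want to sample fast enough to catch the quickest change. But each efficiency measurement needs a saturating flash. Add those flashes up and they come to less than one percent of the day's light, which sounds safe. Even so, measuring more than hourly can substantially inhibit these plants. One possible reason is that a flash swamps the electron carriers when carbon fixation and repair are both sluggish. Damage builds, efficiency falls, and you blame the cold.

So let the plant's tolerance choose your interval, and begin at sixty minutes. Study the quick changes in different plants. Be equally sparing with darkness. If you switch off the lamps to let quenching relax, stop at about two minutes, because longer breaks can provoke their own stress responses.

The evidence here is slight, and we don't know the true threshold. You can check yours by giving a second group the same cold and light and measuring it only before dawn. Compare maximum efficiency, Fv/Fm, every morning, and efficiency in the light once at the end. If your hourly plants do worse, measure less often.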